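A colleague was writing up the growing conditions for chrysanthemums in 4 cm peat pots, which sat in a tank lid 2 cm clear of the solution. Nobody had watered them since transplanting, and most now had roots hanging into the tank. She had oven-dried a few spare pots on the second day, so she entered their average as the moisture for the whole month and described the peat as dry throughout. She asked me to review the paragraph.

Wet roots cling together, and the channels between them draw solution upward. Just three, bundled across a gap like hers, can hold peat above 70% water by volume. Her early sample therefore cannot represent the month. I suggested inspecting the roots without lifting them and sorting pots into unconnected, separate-root and bundled classes. She should then oven-dry some of each, calculate 100 × grams lost / pot volume in cubic centimetres, and report each class's frequency and moisture. Evidence for this effect is limited, so she should not assume that every pot became wet.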